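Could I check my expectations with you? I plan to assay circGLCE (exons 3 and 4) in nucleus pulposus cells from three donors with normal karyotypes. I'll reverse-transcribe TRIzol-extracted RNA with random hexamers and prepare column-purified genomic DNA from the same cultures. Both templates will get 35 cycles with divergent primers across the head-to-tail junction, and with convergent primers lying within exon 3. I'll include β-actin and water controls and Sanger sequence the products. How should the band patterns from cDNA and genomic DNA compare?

The comparison depends on the head-to-tail junction existing only in RNA. On the chromosome, your divergent primers point away from each other, so exponential amplification would need something like a tandem duplication of exons 3 and 4. A normal karyotype cannot exclude one that small, but it would be rare, and very unlikely in all three donors.

The preparations could blur that distinction, because neither is perfectly pure. Silica columns can carry RNA into the genomic DNA, and circles are durable. However, Taq copies RNA very poorly in ordinary magnesium buffer, so this is unlikely to give a junction band even at 35 cycles. Conversely, TRIzol RNA often contains a little DNA, which your convergent primers would amplify because they sit within one exon. That could strengthen a band you already expect, but it cannot create the junction.

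Reverse transcriptase also does more than copy faithfully. It can switch templates and make false junctions, although these usually form at short repeats and would seldom join the annotated splice sites exactly. Your sequencing should distinguish them. It can also travel repeatedly around a circle, occasionally giving a faint larger product that would not change the reading.

Provided the cells express circGLCE, you should see a divergent product of the predicted size from cDNA and none from genomic DNA, with the sequence showing the end of exon 4 joined to the start of exon 3. The convergent primers should give the same-sized band from both templates. Convergent β-actin primers should amplify both, although the genomic product may be larger if they span an intron, or cDNA-sized from processed pseudogenes. Any divergent β-actin reactions and the water controls should be blank. That pattern supports back-splicing, and RNase R resistance would add direct evidence of circularity.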